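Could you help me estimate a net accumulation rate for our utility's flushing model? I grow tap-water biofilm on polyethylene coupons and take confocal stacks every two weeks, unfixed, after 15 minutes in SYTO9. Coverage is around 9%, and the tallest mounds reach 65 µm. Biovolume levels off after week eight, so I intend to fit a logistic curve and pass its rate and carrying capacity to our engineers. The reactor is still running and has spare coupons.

Test that plateau before fitting it. Even at 9% coverage, much of the biomass can sit in mounds that stain only at their surface. Cells could then multiply severalfold while biovolume barely moves, distorting your rate and understating capacity.

1. Open XZ and YZ sections through the largest mounds from every date, looking for bright shells around dark cores.
2. On mature spares, increase staining time or concentration until interiors stop brightening. Check background on sterile polyethylene.
3. Halve each future coupon and image one half. Sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool.
4. Measure total and intact cells by flow cytometry, and intracellular ATP as total ATP minus ATP in a 0.1 µm filtrate. Multiply each concentration by pooled volume and divide by sampled area.

If counts and ATP climb while mounds look hollow, fit the model to counts, starting fresh coupons to cover the early weeks. Do not rescale old biovolumes, because cells and matrix can change independently. If cores are stained and counts also level off, your planned fit is reasonable.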